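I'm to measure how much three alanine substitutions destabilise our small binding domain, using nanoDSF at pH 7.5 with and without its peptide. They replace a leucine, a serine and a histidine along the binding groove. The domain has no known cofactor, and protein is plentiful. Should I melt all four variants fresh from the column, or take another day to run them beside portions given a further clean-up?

Every number here will be a difference from wild type, so I'm trusting that reference to be bare. If a reference is steadied by something it picked up, a mutation that loosens the attachment will look like damage to the fold itself.

The histidine substitution is where this could bite. Wild type might use that side chain to hold a trace ion that the mutant cannot. I would overestimate the loss of stability and give the residue a structural role it doesn't have.

I'll take the extra day, and the clean-up will be Chelex, since metal can survive ordinary chromatography. Stray zinc and similar ions can bind proteins that aren't metalloproteins, and may make their Tm misleadingly high. Half of each variant stays untreated. The rest gets about 50 mg/mL of washed, pH-equilibrated resin for an hour, as do the peptide and buffer in their own tubes. Then I'll remove the resin, confirm pH and concentration, and melt everything in triplicate. If that histidine holds metal, wild type should drop further than its mutant. I'll calculate the mutational effects from treated samples.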